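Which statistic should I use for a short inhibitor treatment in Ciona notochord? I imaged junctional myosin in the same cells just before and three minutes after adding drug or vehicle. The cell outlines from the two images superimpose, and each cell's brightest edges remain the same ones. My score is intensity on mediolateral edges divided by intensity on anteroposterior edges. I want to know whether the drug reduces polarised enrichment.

Most people would start with a paired comparison of that ratio, and here that is the right choice. Trouble arises when tissue movement swivels bright edges towards or away from the reference axis, changing the score with no change in enrichment. Your outlines superimpose and the same edges stay brightest, so nothing has swivelled.

Subtract background, assign edges to their classes once, and use those assignments for both images. Calculate the ratio R of the class means for each embryo at each time, then take log(R after / R before). Compare this change between drug and vehicle, giving a confidence interval with embryos as the independent units. The vehicle group accounts for handling and repeated imaging. A larger fall with the drug supports reduced polarised enrichment, and the separate class means will show which edges changed.

How deformation affects myosin remains unsettled across tissues, so repeat the overlay if you move to longer treatments. For these three minutes, keep your ratio.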